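A microbiologist testing a light-activated antibacterial coating would naturally assume that uncoated plastic shows the background loss of cells. However, rough bare plastic can pull many bacteria out of suspension, probably by adhesion, while the coated surface barely does so in the dark. The correction removes too much.

Something similar happens when engineered bacteria are tested for catching harmless virus particles. Particles lacking the targeted envelope protein ought to be a blank, yet they cling, probably through sugar-binding proteins, and capture is understated. Each blank has an activity of its own that mimics success.

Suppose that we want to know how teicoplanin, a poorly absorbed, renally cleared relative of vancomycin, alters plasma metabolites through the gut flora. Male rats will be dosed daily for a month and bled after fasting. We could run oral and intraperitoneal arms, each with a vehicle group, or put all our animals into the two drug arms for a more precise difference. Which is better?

The injected arm is our proposed blank, so ask whether it could mimic oral treatment. With vancomycin it does: repeated intraperitoneal doses lower secondary bile acids and hippuric acid in rats, perhaps via bile. For teicoplanin this is only a suspicion, but if it holds, we would obtain a precise underestimate.

Choose the vehicle groups. Unlike the stickiness of those blanks, this background may be the very effect we seek, so look for it directly. Measure faecal drug and community composition in both arms on days 7, 14 and 28. Watch for rising taurine-conjugated primary bile acids, a more selective clue than hippuric acid, though their absence is inconclusive. If injection repeatedly lowers several secondary bile acids and resembles oral dosing, don't subtract it.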